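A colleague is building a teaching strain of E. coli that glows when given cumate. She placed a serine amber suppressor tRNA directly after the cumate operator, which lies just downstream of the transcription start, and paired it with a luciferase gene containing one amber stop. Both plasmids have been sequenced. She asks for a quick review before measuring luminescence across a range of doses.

Her tRNA will carry operator RNA on its 5′ end, which can abolish suppression at every dose. RNase P cannot be trusted to remove it. She should keep the operator and follow it with a hammerhead ribozyme that cleaves immediately before the tRNA's first nucleotide. The junction must have no spacer, and the ribozyme's 5′ arm should complement the tRNA's first several bases. Evidence for this fix is narrow, so she should compare both designs with and without cumate. A native tRNA leader remains an untested alternative.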